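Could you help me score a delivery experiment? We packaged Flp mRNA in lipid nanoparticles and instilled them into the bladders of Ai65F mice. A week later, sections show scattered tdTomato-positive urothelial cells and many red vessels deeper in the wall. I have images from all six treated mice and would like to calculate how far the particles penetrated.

Hold off on measuring depth from those vessels. Ai65F can make tdTomato in bladder, gut and tracheal vessels without any Flp, so they are probably background, however consistent they look.

This pattern is not widely documented, so section untreated Ai65F bladders yourself, keeping reporter copy number, staining and exposure the same. Compare each cell type, and measure penetration using only labeling that depends on treatment.

Dark cells may also have received too little mRNA to recombine. Check for the cargo directly, soon after dosing, before declaring any layer unreached.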